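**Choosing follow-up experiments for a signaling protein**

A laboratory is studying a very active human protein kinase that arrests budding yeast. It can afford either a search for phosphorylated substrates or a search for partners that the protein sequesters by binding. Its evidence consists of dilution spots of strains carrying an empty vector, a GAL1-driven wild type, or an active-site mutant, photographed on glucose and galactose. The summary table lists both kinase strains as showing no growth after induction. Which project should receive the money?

Such a table arises whenever both proteins exceed the level of damage that stops growth. They may do so through binding, but a mutant with slight activity can also cross that threshold when galactose raises its abundance by orders of magnitude. Meanwhile, the small amount of wild type made on glucose may already be inhibitory. Funding the binding project from the table alone could therefore mean pursuing a mechanism that does not exist.

Begin with fresh transformants, noting any shortage of healthy wild-type colonies. Maintain them in selective glucose medium, since raffinose lifts repression and can favor suppressors. Bring independent cultures to an OD600 of 1.0, dilute in fivefold steps, and place 4 µL spots of all three strains on selective glucose and galactose plates. Allow three to five days at 30°C.

Read glucose first, treating it as a low dose of enzyme. It cannot certify equal loading. With each plate's vector as the reference, a displacement of k spots represents about a 5^k-fold growth difference. The decision then follows from the pattern.

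- If the wild type alone is impaired on glucose, favor the substrate search, even when galactose stops both strains.
- If both are healthy on glucose and only the mutant grows on galactose, favor the substrate search again.
- If both are healthy on glucose and both fail on galactose, postpone the choice and test intermediate levels with a titratable promoter.
- If both fail on glucose, repeat with fewer plasmid copies or a weaker promoter.

Before spending, verify mutant protein after a brief induction. Measure its activity in vitro, or disable a second catalytic residue and see whether galactose growth returns without a fall in protein level. The evidence for this pattern is qualitative and comes from a narrow group of other enzymes, so an additional binding effect at high expression remains possible.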